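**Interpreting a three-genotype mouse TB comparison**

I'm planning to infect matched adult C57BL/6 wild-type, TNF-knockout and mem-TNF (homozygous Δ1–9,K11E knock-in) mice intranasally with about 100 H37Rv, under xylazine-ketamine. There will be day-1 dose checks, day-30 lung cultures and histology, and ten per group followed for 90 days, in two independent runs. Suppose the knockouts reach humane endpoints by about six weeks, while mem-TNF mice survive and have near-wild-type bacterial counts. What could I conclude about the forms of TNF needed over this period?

Your comparison relies on the knock-in retaining functional surface TNF while releasing essentially no active soluble TNF. If infected macrophages still shed it, you could credit the membrane form with protection that came from leakage. That would be a fair worry with a simple deletion of the main cleavage site, since alternative cleavage can persist. However, your allele combines the deletion with K11E to prevent that residual processing. Any leak would need to be large enough to turn a lethal infection into near-normal control, which is unlikely with this allele in homozygotes. Measuring TNF in stimulated macrophage supernatants would confirm the colony's phenotype, but the interpretation needn't wait for it.

The other risk is extending the result beyond your observation window. Mice can control early tuberculosis and deteriorate months later, and day-30 cultures don't establish the burden at day 90. That limits the scope of the claim without undermining it.

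You could conclude that TNF is required, and that membrane TNF is sufficient, without soluble TNF, for early bacterial control and survival to 90 days after this low-dose challenge. You couldn't conclude that soluble TNF is dispensable in later chronic infection, or that the membrane form is itself necessary, since none of your groups makes only soluble TNF.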